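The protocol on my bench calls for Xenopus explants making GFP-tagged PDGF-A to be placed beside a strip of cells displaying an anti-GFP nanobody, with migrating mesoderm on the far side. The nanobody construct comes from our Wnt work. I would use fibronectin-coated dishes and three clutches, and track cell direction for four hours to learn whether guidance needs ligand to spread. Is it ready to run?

The clutches and tracking are fine, but I can't find a step showing that the borrowed tool acts on its new target. A tag that fits the binder is no guarantee of capture in living tissue. Wherever that goes unchecked, a treatment that did nothing can pass for a process that doesn't matter.

If my strip lets PDGF-A through, the mesoderm will head the usual way, and I'll underestimate its need for dispersing ligand. I don't know that this will happen. I do know that in C. elegans, Morphotrap on muscle works for Wnt and yet gathers no visible EGL-17::YPET. With no explanation for that, I have no rule by which to clear PDGF-A.

So the plan needs an imaging pilot. I'll compare strips with and without nanobody, looking for fluorescence that collects near the source. Then I'll measure ligand on mesoderm cells of equal age and distance from the source, where it should drop.

If the strip stays dark, I'll try the PDGF alpha receptor in its place, and watch for changes in the strip itself. The precedent is that EGL-15(5A), the worm ligand's own receptor, does turn muscle into a sink. Even that misplaces only about half the target cells, so I'll run the full experiment only after seeing capture and depletion directly.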